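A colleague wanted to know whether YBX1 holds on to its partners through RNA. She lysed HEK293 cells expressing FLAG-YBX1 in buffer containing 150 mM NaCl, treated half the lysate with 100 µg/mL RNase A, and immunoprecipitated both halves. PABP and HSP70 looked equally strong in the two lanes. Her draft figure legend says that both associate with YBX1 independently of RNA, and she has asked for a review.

The legend goes beyond the blot. Some messenger ribonucleoprotein particles withstand this much RNase A at 150 mM NaCl, so partners linked by RNA could give exactly these bands. Tight packing probably shields the RNA, although that explanation is inferred and its prevalence is unknown.

She should raise the salt during digestion. This takes pairs of lysate tubes at 150, 450 and 600 mM NaCl, with 100 µg/mL RNase A in one tube of each pair and buffer in the other. After incubating, immunoprecipitating and washing them identically, she should divide partner/bait with RNase by partner/bait without it at each concentration, using about four independent experiments. Measuring surviving RNA will show whether digestion worked, since salt also affects the enzyme.

The most informative pair is the saltiest one whose undigested control keeps the partner. A ratio that falls there indicates a protected RNA bridge. A ratio near one throughout suggests a protein-mediated association, while loss from salt alone says nothing about RNA. Persistent PABP also needs an RNase I check, because RNase A cuts poly(A) poorly.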